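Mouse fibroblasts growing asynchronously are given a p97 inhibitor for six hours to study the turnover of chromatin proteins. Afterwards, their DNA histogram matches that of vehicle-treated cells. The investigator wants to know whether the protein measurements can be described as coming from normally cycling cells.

A phase's share of cells depends on its duration divided by total cycle time, t/T. Slowing every phase k-fold gives kt/kT = t/T, so histograms cannot reveal k. Such slowing apparently follows p97 inhibition in human lines, but mouse cells need checking.

DNA gained per hour does depend on k. Therefore, mark replicating cells before treatment (10 µM EdU, 30 minutes), wash, and sample at zero, three and six hours. For undivided labelled cells, compute (mean DNA − G1 peak)/(G2 peak − G1 peak). Staying near 0.5 while controls approach 1 exposes stalling.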